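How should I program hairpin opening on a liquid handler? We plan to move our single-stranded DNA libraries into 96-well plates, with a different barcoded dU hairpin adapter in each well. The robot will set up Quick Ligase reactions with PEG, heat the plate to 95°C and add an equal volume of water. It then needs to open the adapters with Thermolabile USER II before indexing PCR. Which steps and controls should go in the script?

**Best answer:** Script a purification before the digest. Dispensed straight into that heated, diluted mixture, USER II opens only about a tenth of ligated product, for an unknown reason. A well of free adapter in fresh ligation buffer won't warn you, because it cuts almost completely.

Bring each 10 µL of original ligation to 50 µL with water, purify on an RNA Clean & Concentrator column, and elute in 10 µL. Mix 5 µL of eluate with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL). Incubate for 15 minutes at 37°C. Cleanup and digestion together give about 85% cleavage, with about 10% column loss for picomoles of a roughly 100-nt product.

For your control, have the robot ligate and heat a defined-length oligonucleotide. Compare direct digestion, direct digestion plus 1× CutSmart, and the column procedure on a denaturing gel, each beside a matched no-enzyme sample. Cleavage is 1 − (treated/untreated intensity) for the intact ligated band. Unless a direct route works there, send the samples through columns.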